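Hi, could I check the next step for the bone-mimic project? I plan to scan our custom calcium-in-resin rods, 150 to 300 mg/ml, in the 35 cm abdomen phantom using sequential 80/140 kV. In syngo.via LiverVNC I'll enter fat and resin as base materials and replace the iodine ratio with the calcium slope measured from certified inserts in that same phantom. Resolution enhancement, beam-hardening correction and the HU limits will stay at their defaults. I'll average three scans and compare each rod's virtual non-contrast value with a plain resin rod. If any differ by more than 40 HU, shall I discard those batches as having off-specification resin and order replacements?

The decision rests on whether a good rod would really come back within 40 HU of plain resin. Averaging three scans reduces noise, and stationary rods remove the motion problem of sequential scanning. Measuring the slope in the same phantom also covers much of the dependence on object size. None of that removes a systematic error in the subtraction, though.

At these concentrations you are subtracting many hundreds of HU. Taking an illustrative calcium ratio of 1.5 and a calcium contribution of 700 HU at 140 kV, a ratio error of just 0.03 moves the virtual non-contrast value by about 40 HU. So a small mismatch is enough to fail a good batch.

Could one arise despite your calibration? LiverVNC is built for iodine, and typing in a calcium slope doesn't necessarily adapt its other processing. In particular, I would expect its beam-hardening correction to assume iodine, so it could adjust dense calcium wrongly, away from the slope you measured on the ordinary images. The HU limits could also exclude dense voxels from decomposition, though I can't confirm that for your version. Resolution enhancement should matter less in the middle of a reasonably wide rod. Crucially, plain resin has almost nothing to subtract, so it would look fine while the loaded rods appeared faulty. The same bias could also cancel a real resin error.

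I wouldn't discard batches on this rule. I'm confident that it can't isolate a resin fault, and moderately suspicious of the default correction specifically. First, put certified inserts spanning 150 to 300 mg/ml through the identical analysis, with that correction on and off, and see whether they return to their own matrix value. Only if you find settings that achieve this well within 40 HU should a remaining rod deviation prompt a replacement order.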